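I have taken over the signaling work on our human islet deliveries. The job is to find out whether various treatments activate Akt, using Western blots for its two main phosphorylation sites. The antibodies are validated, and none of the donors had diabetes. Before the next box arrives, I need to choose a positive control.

Ordinarily I would just add insulin or IGF-1, but shipped human islets often resist both, partly because constant mTOR/S6K1 feedback on IRS proteins interrupts the signal beneath the receptor. I will therefore quiet mTOR with MSDC-0160, piloting 10, 20 and 50 µM alongside 100 ng/mL IGF-1 for 90 minutes. Thr308 and Ser473, each divided by total Akt, should rise. Since not every laboratory sees this, I will check the pairing against vehicle and each agent separately, and drop the sensitizer if ligand alone reliably works.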